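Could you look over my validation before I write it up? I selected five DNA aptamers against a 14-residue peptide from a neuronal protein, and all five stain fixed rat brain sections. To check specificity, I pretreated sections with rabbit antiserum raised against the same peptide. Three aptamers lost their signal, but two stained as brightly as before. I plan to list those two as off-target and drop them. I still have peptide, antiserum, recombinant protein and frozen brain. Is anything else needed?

Dropping those two now could mean discarding good aptamers. Your block works only where antibodies bind, and a linear epitope can be just seven or eight residues long. The rabbit may have responded to half of your peptide, while aptamer selection, which does not depend on immunogenicity, found the other half. Extra antiserum would not fill that gap.

First, ask whether antibody and aptamer can hold the peptide at once.

1. Capture antibodies from your blocking antiserum on protein A beads, wash, and split the beads.
2. Incubate half with 3 µM peptide for an hour and half without. Wash three times, leaving only antibody-bound peptide. Pre-immune beads provide a check on peptide sticking.
3. Add each aptamer separately to both halves at 1 µM for an hour. Include a blocked aptamer as the negative control.
4. Wash three times, elute with 0.15 M NaOH, and neutralise with equimolar HCl.
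5. Quantify replicates by real-time PCR against a standard curve. Divide copies recovered with peptide by copies recovered without.

Clear enrichment, with the blocked aptamer near background, supports separate epitopes.

Next, test the tissue signal. Pre-incubate 250 nM aptamer with a 50-fold molar excess of recombinant protein and stain with that mixture. The signal should fall, while that of an aptamer against an unrelated protein should hold. Then use your aptamer for a pull-down from brain homogenate and blot with an antibody to confirm that it captures endogenous target.

If the results agree, keep the aptamer and report binding consistent with an epitope the antiserum leaves uncovered. If they fail with working controls, off-target binding becomes more likely. For now, write "specificity unresolved".

There is too little evidence to say how often antisera leave such gaps, so test both candidates. These assays neither map the epitope nor exclude additional targets, and knockout tissue remains the stronger test.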